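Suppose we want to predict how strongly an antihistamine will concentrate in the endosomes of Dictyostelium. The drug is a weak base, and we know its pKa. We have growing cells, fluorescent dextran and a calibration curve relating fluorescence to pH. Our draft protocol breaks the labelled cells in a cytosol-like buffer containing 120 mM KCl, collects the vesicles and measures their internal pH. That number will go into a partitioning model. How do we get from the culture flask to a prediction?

The fluorescence comes from dextran that cells have swallowed, and it reports whatever acidity survives isolation. In the cold, without ATP, pumps cannot replace escaping protons. Above roughly 25 mM monovalent ions, these vesicles can clump and alkalinize, probably because outside cations exchange for inside protons.

Our most important step, then, is to replace that KCl buffer. Use 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Bring it to pH 7.3 with Tris, since we already have 18 mM potassium plus sodium. Never let the sucrose drop, even briefly.

Feed exponentially growing cells 2 mg/ml FITC-dextran for two hours and wash them. Give them five minutes on ice in five volumes of buffer, then two passes through a 5 µm polycarbonate filter. At 4 °C, clear at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each. Collect the vesicles at 20,000×g for ten minutes. Skip lengthy gradient purification, because ATP may not bring lost acidity back.

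Resuspend in the same buffer with 1 mM ATP and 10 mg/ml bovine serum albumin. Promptly compare the 494/450 nm excitation ratio, at 518 nm emission, with the standards. Expect a pH a little above 6, which 2 µM nigericin should raise to about that of the buffer.

Now we can predict. For a base with one protonation site, where only the neutral form crosses, the free concentration ratio is:

inside/outside = [1 + 10^(pKa − inside pH)] / [1 + 10^(pKa − outside pH)].

Notice that losing one pH unit can shrink our answer nearly tenfold.

Not every laboratory finds the same salt sensitivity, and the threshold is approximate. Before trusting your prediction, vary the salt at constant osmolarity and check both pH and clumping.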